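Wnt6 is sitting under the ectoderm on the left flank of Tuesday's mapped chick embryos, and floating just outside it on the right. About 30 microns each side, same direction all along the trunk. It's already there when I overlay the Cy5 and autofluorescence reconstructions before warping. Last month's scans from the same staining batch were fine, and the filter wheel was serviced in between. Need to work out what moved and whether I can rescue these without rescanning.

The service probably left a filter tilted or reseated, offsetting the channels, and you can very likely rescue these.

1. Compare matching raw projections and correct any constant shift. Reconstruct with each channel's rotation axis checked separately and identical cropping. Doubled edges indicate a remaining axis error.
2. If both volumes are sharp but displaced, translate Cy5 rigidly, about 30 microns towards the embryo's left. Fit on tissue background rather than Wnt6, allowing rotation if needed.
3. Confirm that both flanks now sit in the ectoderm, then reapply your anatomy warps. Fit each embryo separately, since mounting orientations differ.

Scan multicolour beads in agarose through both filters to confirm the offset, and send that to the engineer. Rescan only if Cy5 stays blurred.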